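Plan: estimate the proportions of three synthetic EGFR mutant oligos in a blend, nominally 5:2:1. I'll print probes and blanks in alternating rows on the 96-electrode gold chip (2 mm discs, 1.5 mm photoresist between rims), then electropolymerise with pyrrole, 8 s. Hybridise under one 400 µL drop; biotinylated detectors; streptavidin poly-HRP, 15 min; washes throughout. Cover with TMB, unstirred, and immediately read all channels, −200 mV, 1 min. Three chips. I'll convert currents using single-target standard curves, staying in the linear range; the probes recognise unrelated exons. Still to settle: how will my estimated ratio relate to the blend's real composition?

An oligo in the shared drop wanders over matching probes, unrelated probes and blanks, but is retained only by its complement. Because the probes recognise unrelated exons, the three targets do not compete for sites. Any depletion by capture also occurs in the single-target standards, given the same layout, volume and timing. Once bound, the oligo should remain paired through ordinary washes and the 15-minute labelling step, so the enzyme ends up on the correct disc.

The species free to travel is oxidised TMB. A molecule formed at a strongly positive disc could drift to a neighbour and be reduced there, raising blanks and distorting the weakest signal. With a diffusion coefficient of roughly 5 × 10⁻⁶ cm²/s, however, it moves about 0.25 mm in a given direction in one minute. The gap is six times that, and typical diffusion across it would take over half an hour. The molecule is also formed right beside an electrode at −200 mV, which is likely to reduce it first. Adding the substrate causes brief flow, but little product exists at that moment. Appreciable cross-talk would need stirring or a long wait, and the plan has neither. The alternating blank rows would also expose it.

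The three oligos may differ in capture and detection efficiency, so raw currents need not fall in the ratio 5:2:1. Each molecule nevertheless has essentially the same history in the blend as in its own standard, so separate curves in the linear range account for those differences.

The estimated ratio should therefore match the blend's real composition within ordinary measurement error, with no systematic flattening from the shared drop. If the blend was made accurately, the result should be close to 5:2:1, or about 62.5%, 25% and 12.5%, with the least abundant oligo probably having the largest relative uncertainty.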